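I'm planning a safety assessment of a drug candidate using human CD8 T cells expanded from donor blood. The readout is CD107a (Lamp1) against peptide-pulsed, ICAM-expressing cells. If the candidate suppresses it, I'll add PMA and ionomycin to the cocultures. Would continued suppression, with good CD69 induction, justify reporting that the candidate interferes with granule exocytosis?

You need another comparison first. Cultured mouse cytotoxic T cells given PMA and A23187 express abundant CD69 but degranulate modestly. A robust response to ICAM-bearing targets still requires antigen and LFA-1 engagement, so failed contact can prevent rescue. Your human cells may behave similarly with ionomycin.

Labs disagree on these responses, so run the check with your own donors, doses and timing. Split vehicle-treated and candidate-treated cells among medium, PMA/ionomycin, pulsed targets, and PMA/ionomycin plus targets. Run each with an LFA-1 blocker and an isotype control, and measure both markers.

Look first at the vehicle wells. When PMA/ionomycin alone gives close to maximal CD107a, persistent suppression reasonably points to the granule pathway. When targets raise it much further, measure contact. Label the two cell types differently, mix them equally, and calculate the fraction of T cell events carrying both labels, using LFA-1 blockade for reference.

If the candidate lowers that fraction, report impaired contact and pursue adhesion. Otherwise, investigate local signalling, integrin pulling, and granule delivery and fusion before specifying a mechanism.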